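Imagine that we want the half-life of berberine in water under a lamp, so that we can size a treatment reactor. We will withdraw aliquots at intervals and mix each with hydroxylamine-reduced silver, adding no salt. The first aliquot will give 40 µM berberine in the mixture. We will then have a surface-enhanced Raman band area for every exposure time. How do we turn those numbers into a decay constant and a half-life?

You may want to plot the logarithm of band area against time. But that assumes area is proportional to concentration. On this colloid, berberine gives a low plateau from 100 down to 10 µM, climbs to a peak near 1 µM, and then falls. Real degradation could look like nothing happening, followed by berberine appearing. Your half-life would be meaningless.

So recover the concentrations first. Map standards at 0.1, 0.5, 1, 5, 10 and 100 µM. The peak is known in water, and breakdown products might change things, so check the irradiated samples too. Make closely spaced dilutions of every aliquot, since one large jump can cross the peak unnoticed. Add each to fresh colloid, holding batch, proportion and delay constant, and integrate the same resolved band.

If signal falls steadily from the first dilution, calibrate there. If it rises or stays level, map the curve until you find that steady fall. Correct for dilution, and only then plot ln(concentration) against time. If that plot is straight, its slope is −k, and you size the reactor using a half-life of ln(2)/k.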